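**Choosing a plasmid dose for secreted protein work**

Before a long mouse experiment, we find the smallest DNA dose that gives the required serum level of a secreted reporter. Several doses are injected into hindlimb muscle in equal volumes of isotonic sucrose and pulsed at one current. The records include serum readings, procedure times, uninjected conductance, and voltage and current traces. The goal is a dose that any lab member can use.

Fitting serum level directly against dose can mistake handling speed for a dose effect. Control delivery first.

1. **Ready the electrodes and stimulator before injecting.** Leave room for roughly double the baseline voltage, because sucrose raises resistance.
2. **Pulse each muscle as soon as it is injected.** This matters most. Conductance rebounds within about five minutes, removing the field gain, and a single minute can sacrifice around half the expression. A slow operator would therefore select an unnecessarily high dose.
3. **Log the interval and compute G_pulse = I/V.** G_baseline/G_pulse estimates the field gain, so a value of one or less calls for checking timing, placement and leaks.
4. **Fit the dose curve using animals with matching short intervals.** Set that criterion before viewing serum results. Repeat delayed groups, since no dependable correction factor exists.
5. **Specify the interval alongside the chosen dose.** The dose only holds for comparable delivery.
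6. **Validate new equipment at zero, one and five minutes.** Measure conductance and expression in separate animals, because these timings have only limited support.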